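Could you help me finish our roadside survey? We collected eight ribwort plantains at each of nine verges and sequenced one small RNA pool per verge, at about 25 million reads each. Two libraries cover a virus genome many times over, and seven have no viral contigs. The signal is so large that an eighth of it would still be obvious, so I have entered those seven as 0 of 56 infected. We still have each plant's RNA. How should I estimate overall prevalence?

Please replace that zero with "not detected by small RNA sequencing; number infected undetermined." Taking an eighth assumes that infected plants yield similar amounts of viral small RNA. Yield varies by orders of magnitude with virus abundance and silencing activity, so a verge with no contigs could have all eight plants infected.

Here is what I would do. Check your primers against the assembled genome, then run RT-PCR on all nine pools alongside positive and negative controls. Sequence the bands, since plantain sequences could give products of the same size. Re-extract any surprising positives if you have tissue.

Wherever a pool amplifies, test its eight plants separately. That includes your two strong pools, which so far establish only one infected plant apiece. Report positives over plants tested for each verge, with a binomial interval. For the overall figure, I would test all 72, since that is manageable, and allow for clustering by verge in the interval.

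I cannot predict how many verges will change, because miss rates are poorly known. Comparing your two sets of pool results will tell you.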